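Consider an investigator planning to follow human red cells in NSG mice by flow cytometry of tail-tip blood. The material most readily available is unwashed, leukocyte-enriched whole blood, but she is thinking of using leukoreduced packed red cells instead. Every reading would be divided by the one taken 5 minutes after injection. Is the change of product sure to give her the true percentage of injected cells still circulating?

Choosing leukoreduced packed cells is the most useful step, because they decline without rebound. With the enriched whole blood, frequencies can rise for 2–4 hours, and calculated survival can exceed 100%. Whether this reflects returning cells or an undercounted first sample is unsettled.

The answer to her question is nevertheless no. Packed cells give a workable clearance curve, but their 5-minute value is already low. Human cells are selectively lost from circulation by then, some accumulating in liver and lung, and division by that value conceals the loss.

The experiment is set up as follows.

1. Prepare the packed cells. A workable dose is 7.58 × 10^8 in 200 µl.
2. Give every group the same dose. Halving it can reduce early frequencies more than fourfold, and normalization does not remove the later differences.
3. When loss before the baseline matters, add 20 µl of washed UBI-GFP mouse red cells per 200 µl of packed cells, and save some of the mixture. NSG-EGFP red cells cannot substitute because they do not fluoresce.
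4. Take the baseline at one fixed time between 2 and 10 minutes, followed by the later bleeds. Frequencies peak at about 1–3 minutes, so 2 minutes suits a question about early loss.
5. Divide the human-to-tracer ratio in each bleed by the ratio in the saved mixture. A result below 1 shows selective loss of human cells, but it is not an established measure of absolute recovery.
6. Tabulate the raw frequencies together with 100 × frequency at each time ÷ baseline frequency.

She should therefore make the switch, include the tracer and a 2-minute bleed, and present her percentages as relative survival, without claiming that they are fractions of the injected dose.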